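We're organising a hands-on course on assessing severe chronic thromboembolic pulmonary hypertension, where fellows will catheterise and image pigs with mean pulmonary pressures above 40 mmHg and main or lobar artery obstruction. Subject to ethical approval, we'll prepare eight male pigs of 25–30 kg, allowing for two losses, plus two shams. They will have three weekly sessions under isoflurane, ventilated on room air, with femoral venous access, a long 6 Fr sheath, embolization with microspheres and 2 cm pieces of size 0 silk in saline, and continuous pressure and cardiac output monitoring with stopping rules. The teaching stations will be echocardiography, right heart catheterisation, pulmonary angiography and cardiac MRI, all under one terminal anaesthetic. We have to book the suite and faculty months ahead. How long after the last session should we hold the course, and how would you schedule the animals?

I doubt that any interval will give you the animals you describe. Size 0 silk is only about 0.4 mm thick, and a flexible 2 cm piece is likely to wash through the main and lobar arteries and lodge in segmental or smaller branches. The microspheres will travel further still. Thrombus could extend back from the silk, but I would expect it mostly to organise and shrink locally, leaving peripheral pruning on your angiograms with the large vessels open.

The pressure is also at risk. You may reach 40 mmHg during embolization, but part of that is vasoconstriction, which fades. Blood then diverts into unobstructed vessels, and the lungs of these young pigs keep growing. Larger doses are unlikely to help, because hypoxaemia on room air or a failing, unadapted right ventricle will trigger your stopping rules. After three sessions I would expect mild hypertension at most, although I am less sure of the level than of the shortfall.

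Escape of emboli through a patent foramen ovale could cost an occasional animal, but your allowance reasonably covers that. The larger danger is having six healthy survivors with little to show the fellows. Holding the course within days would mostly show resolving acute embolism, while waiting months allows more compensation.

Since the trouble is where the emboli settle, can we change them so that they stop sooner? Length is one thing the sheath does not limit. The working recipe comes from trial in animals and could not be predicted: 15 cm strands of size 0 silk tend to plug the main and lobar arteries, probably by tangling, and leave mean pressures around 50 mmHg a month later. Support for this is still limited, so check two pilot pigs by catheter and angiography before booking.

Put those strands in the ethics application in place of the beads and short pieces. Flush them one at a time, about 15–30 per weekly session, into the left lung, then the right beyond its cranial branch, then the left again. Retain your stopping rules and spare animals, because acute right ventricular failure remains possible.

Hold the course four weeks after the third session, over two days, with three embolized pigs and one sham each day and their preparation staggered to match.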